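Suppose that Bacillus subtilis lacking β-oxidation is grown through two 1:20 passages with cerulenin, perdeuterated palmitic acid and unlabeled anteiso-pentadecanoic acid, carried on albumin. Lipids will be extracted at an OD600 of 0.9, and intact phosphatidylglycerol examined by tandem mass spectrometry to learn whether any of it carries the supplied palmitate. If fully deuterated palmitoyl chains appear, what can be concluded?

Free palmitate clinging to the pellet might seem a danger, but it cannot be mistaken for an intact phospholipid, whose mass is far greater.

The short feeding period takes more thought. Dilution predicts how much of an old material remains only if its production has stopped, and an inhibitor does not guarantee that. Indeed, clearing native fatty acids and adapting these cells can take five to eight passages, possibly because some synthesis persists. Anyone claiming complete replacement after two could be badly wrong.

For this to mislead, however, the conclusion must depend on the native chains being gone. Here the question is whether any phosphatidylglycerol carries the label, and partial labeling answers it. Native chains, however plentiful, cannot imitate a fully deuterated one.

Harvest after the two passages as planned. The labeled species would show that the cells take up supplied palmitate and build it into phosphatidylglycerol.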